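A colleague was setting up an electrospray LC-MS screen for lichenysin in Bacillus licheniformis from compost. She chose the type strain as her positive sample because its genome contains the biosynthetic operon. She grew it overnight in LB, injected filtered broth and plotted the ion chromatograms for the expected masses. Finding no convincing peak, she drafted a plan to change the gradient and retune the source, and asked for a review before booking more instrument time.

Retuning is premature, because nothing shows that her positive sample contains lichenysin. Type and laboratory strains of Bacillus may lack their characteristic lipopeptide despite having the genes. The B. licheniformis type strain is one example, for reasons that remain unclear. An empty chromatogram from it says little about the instrument.

The essential repair is to obtain a strain whose lichenysin has been chemically confirmed and carry it through every batch. The remaining work follows in order.

1. Culture that producer, the type strain and several compost isolates using LB, tryptic soy and a glucose–glutamate production medium. Harvest at intervals between roughly 8 and 72 hours.

2. Wash the cells with 50% acetonitrile containing 0.1% trifluoroacetic acid, and analyze wash and supernatant separately. Broth alone can mislead. The related pumilacidins of B. pumilus remain largely on cells, while broth commonly contains bacillibactin (m/z 883.4), which many species share.

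3. Establish retention times and source settings with the producer. For a MALDI cross-check, use cyano-hydroxycinnamic acid and positive reflector mode across at least m/z 800–3500.

4. Assess other products independently. The type strain can still make lichenicidins, best sought in surface extracts from tryptic soy agar at about 12–30 hours. They appear near 3021 and 3250 by MALDI, but usually carry multiple charges in electrospray.

5. Support each assignment with medium blanks, fragment spectra and, for singly charged ions, adducts at +22 and +38 Da. Give unmatched features no name.

6. If lichenysin remains missing throughout, check the producer's signal and verify the type strain by protein fingerprinting. When both are satisfactory, report it as not detected under the conditions used.

Knowledge here rests on few strains, and sensitive LC-MS might reveal traces. Her annotations should follow what each strain actually yields.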